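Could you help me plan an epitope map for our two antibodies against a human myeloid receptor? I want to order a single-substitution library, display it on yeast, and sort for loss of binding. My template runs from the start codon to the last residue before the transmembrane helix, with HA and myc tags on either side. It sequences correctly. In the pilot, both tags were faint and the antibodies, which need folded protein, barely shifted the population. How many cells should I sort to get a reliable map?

Staining like yours can arise when exposed hydrophobic segments keep the entire fusion inside the cell, probably through aggregation. Your template retains the native signal peptide and may also end in a hydrophobic stretch beyond the fold. Either can dim both tags and almost eliminate conformational binding. Sorting more cells cannot reveal loss of a signal already near background, so postpone the library order.

First inspect both ends against a predicted structure. Make versions with and without each suspect segment, using exon junctions as candidate cuts and sparing structural cysteines and possible epitope residues within the fold. The vector already provides a leader.

Run three independent inductions, with voltages set on a bright control. Divide each tag and antibody geometric mean by the fully trimmed version's value. This effect is documented for only one protein, so let those ratios decide. Confirm that heating the cells reduces antibody binding.

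Build the library on the best version. If it displays well but binds weakly, select a stabilized variant first, then choose your sorting depth.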